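An immunologist might assume that a week in low oxygen suppresses natural killer cells more clearly than three days would. In mixed cultures, however, the early interferon deficit reverses, probably because the control cells divide and lose output. Any ratio can mislead when its reference has had time to fall.

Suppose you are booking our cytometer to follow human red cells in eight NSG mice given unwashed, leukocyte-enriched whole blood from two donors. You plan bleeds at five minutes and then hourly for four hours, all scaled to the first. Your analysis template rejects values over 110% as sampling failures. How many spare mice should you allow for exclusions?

That rule treats a reference collected after the start as a maximum, although a quick process may already have lowered it. Your first bleed resembles the declining immune controls, making other values look high, except that it drops within minutes. You would discard valid animals, and their replacements would probably fail too.

Human cells are partly sequestered before the five-minute bleed, which for this product falls in a trough. Normalized red cells tend to go above 100% over two to four hours, apparently as cells recirculate, and the height varies too much for a fixed ceiling. Remove the cutoff, and use the spare mice for a pilot sampled frequently from one minute. Add about 20 µl of washed fluorescent mouse red cells to each dose, and judge sampling by that tracer's stability. Report each human-to-tracer ratio divided by the injected ratio alongside your normalized values.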